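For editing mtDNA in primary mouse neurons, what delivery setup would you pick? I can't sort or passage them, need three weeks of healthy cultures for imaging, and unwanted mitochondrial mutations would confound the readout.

I'd deliver a high-fidelity DdCBE pair as modified mRNA in lipid nanoparticles, assuming a C-to-T edit. A short pulse needs no selection and limits the time for off-targets to accumulate.

Treat around day 5 to 7 in vitro, titrating roughly 0.1 to 1 µg/ml total RNA with equal amounts of each monomer. Use GFP mRNA to check uptake, and save conditioned medium to return the next day. Editing can be slow in neurons, so measure it at one and three weeks before adding doses.

If it stays too low, use two AAV1 or AAV-DJ vectors with synapsin promoters, starting around 10,000 to 100,000 genomes per cell each. They're gentle and efficient, but persistent expression raises the off-target risk. If off-targets appear, lower expression by cutting the dose or adding a hammerhead ribozyme before each polyadenylation signal. The ribozyme's benefit in neurons is uncertain, so recheck both target and off-target editing.

Either way, image catalytically dead controls and sequence whole mtDNA from sister wells at the endpoint, remembering that glia contribute too.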